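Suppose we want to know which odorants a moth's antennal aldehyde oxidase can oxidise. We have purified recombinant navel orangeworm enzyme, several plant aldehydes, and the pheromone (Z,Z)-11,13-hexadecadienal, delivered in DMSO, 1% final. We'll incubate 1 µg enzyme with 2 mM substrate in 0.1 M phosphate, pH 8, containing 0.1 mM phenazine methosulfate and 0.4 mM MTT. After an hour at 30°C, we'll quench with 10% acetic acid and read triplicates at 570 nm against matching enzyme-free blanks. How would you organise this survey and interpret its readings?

I start with the electrons: oxidising an aldehyde reduces the enzyme, and phenazine methosulfate relays those electrons to MTT, giving purple formazan. Oxygen competes for them, but with this much mediator I'd expect it to lower the yield without hiding good substrates. Direct dye reduction by an aldehyde or impurity is covered by the matching blanks.

I wonder more about the pheromone, which won't fully dissolve at 2 mM in 1% DMSO. Droplets can replenish the dissolved pool, though, and their turbidity should largely subtract out. Roughly 10 µM formazan would be readable, requiring only 0.5% conversion, so solubility should affect the ranking more than detection.

At the other extreme, MTT runs out at about 20% conversion, so excellent substrates could tie after an hour. I'd repeat very dark or precipitating reactions for less time.

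I'd run the survey as planned, shielded from light, with fresh aldehydes, an enzyme-plus-DMSO control and benzaldehyde as a likely positive. Colour clearly above both controls identifies a substrate, and I'd expect it for several plant aldehydes and probably the pheromone. I'd report blank-subtracted readings as relative activity under these conditions, leaving claims about affinity to initial-rate measurements.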